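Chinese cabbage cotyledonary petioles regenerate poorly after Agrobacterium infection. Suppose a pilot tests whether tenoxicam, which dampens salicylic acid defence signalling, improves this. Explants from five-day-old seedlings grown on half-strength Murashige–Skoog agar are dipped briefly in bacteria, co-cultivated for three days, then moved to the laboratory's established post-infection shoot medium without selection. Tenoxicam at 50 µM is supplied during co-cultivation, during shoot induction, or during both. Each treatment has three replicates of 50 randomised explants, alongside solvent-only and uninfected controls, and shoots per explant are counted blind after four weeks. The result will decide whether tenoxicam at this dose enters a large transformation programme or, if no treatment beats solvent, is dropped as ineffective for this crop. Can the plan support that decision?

I need to know whether this shoot count can justify both adopting and dropping the drug. Randomisation, blinding and solvent controls cover the obvious biases, and uninfected explants show how much regeneration infection costs. With 150 explants per treatment I could see a large benefit, though three replicates may miss a small one. The established post-infection medium should deal equally with bacterial overgrowth across treatments.

Next I follow a cell from the cut petiole to a counted shoot. It meets the bacteria before it meets the drug. Exposure during co-cultivation covers most of the infection period, but uptake takes time, and defences already present in the seedling or triggered by cutting get a head start. Nothing in the plan tells me that later treatment can undo them. All three schedules could therefore fail where pretreatment would work, which matters if a negative result ends the matter for this crop.

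The cell then either receives T-DNA or does not, and either kind can regenerate. Without selection, I expect most shoots to be untransformed. Weaker defence could increase gene transfer while leaving total shoots unchanged, or even reduce them through heavier infection. Equally, the drug could rescue only untransformed shoots. The count measures regeneration fairly, but it could rank the treatments wrongly for a programme that needs transgenic plants.

So I would not let the present plan make that decision. I would add an arm in which seedlings receive 50 µM tenoxicam before cutting and through co-cultivation, with its matching solvent control. I would also score the four-week shoots for stable transformation, using a reporter that the bacteria cannot express, and decide on transgenic shoots per explant. If those are too rare to compare, I would call the pilot inconclusive, and any clear negative would apply only to this dose and these schedules.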